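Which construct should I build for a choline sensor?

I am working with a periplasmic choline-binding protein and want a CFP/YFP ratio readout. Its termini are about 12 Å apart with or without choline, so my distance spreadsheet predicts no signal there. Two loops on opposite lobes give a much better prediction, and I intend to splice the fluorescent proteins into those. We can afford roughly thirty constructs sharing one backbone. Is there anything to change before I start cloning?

Yes, use the termini for those constructs. Your spreadsheet presumably holds R0 constant in E = 1/[1 + (r/R0)^6]. However, R0^6 contains κ², an orientation term running from 0 to 4. Closely tethered fluorescent proteins may swivel on binding and give a good signal at unchanged distance. The spreadsheet also assumes that your protein still folds and closes with two large domains spliced in, which it may not.

Make a donor–linker–binder–linker–acceptor backbone. Take native CFP plus four circular permutants, and the same for YFP, and clone all 25 combinations. Sampling these geometries is the important part.

Compare whole emission spectra before and after adding choline. A hit has reproducible peak changes in opposite directions, even if FRET drops. Tune hits with three-, five- and seven-residue linkers on each side, and confirm reversibility by donor lifetime. Afterwards, titrate choline, betaine and mixtures, and recalibrate in your target compartment.

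This advice has a small evidence base and a probable rather than established mechanism. If the panel stays silent, try exposed loops clear of the pocket.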